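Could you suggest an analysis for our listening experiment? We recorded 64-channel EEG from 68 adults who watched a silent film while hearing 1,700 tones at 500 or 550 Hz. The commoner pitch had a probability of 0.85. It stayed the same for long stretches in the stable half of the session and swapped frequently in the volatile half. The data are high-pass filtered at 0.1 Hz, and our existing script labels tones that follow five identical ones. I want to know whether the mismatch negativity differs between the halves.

Running that script could produce a convincing mismatch negativity and a mistaken conclusion that phase makes no difference. It leaves about 55 deviants per phase before rejection, with slow drift adding noise to each. The phase difference is smaller than the mismatch itself and has about twice its measurement error.

Relabel so that only two identical predecessors are required. In both phases, a deviant is a pitch change after at least two identical tones, and a standard is the third tone of a run. This should nearly double your trials and reduce error by almost 30%. Confirm the counts in your stimulus logs.

Declare this your primary rule before viewing results, then test the tone type by phase interaction, including central electrodes at and shortly before 200 ms.

Support for two comes from one paradigm in young men, so rerun with five and compare effect sizes and confidence intervals. A similar estimate with a wider interval points to low power. Finally, match preceding run lengths between phases to see whether local repetition accounts for any difference.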